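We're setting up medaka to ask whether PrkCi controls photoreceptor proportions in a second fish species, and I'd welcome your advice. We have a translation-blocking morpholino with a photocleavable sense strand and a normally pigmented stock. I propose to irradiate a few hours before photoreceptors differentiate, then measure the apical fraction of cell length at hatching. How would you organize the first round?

Your light pulse comes very close to differentiation. In zebrafish, uncaging prkci morpholino within about ten hours of that point appears to accomplish little, although the evidence is slight. Uncaging about 22 hours ahead more than halves the apical fraction, at the price of some three quarters of the rods. The reason for the difference is open, and those intervals may not transfer to medaka.

Begin by measuring depletion. Irradiate one batch well before differentiation and another near your proposed stage, each with and without pigment suppression. Start with at least 20 minutes of UV. Stain for PrkCi about 10 and 22 hours later, beside injected, unirradiated siblings, and raise the rest for measurement.

If protein fades slowly at both ages, allow a long lead. If late uncaging depletes it only in unpigmented eyes, improve the illumination. If it disappears promptly but only early treatment alters shape, suspect an earlier developmental role.

Run this pilot first, and commit to a stage only once it removes PrkCi and leaves a layered retina with enough cells to measure.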